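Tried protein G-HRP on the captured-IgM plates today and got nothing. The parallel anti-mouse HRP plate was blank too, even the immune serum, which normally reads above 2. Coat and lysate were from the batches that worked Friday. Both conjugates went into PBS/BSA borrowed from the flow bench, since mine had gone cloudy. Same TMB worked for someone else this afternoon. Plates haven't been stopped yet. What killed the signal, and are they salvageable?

My bet is sodium azide in the borrowed PBS/BSA. Flow buffers commonly contain 0.05 to 0.1%, and azide inhibits HRP, which would explain two different conjugates failing together. The plates are probably salvageable, because the captured antigen and bound antibodies should still be there. Don't add stop solution or let them dry.

1. Check the label or ask whoever made the buffer. To confirm, dilute conjugate to working strength in the borrowed buffer and in fresh PBS, leave it for about 15 minutes, then add 10 µL of each to 100 µL of TMB. Active conjugate should turn it blue quickly.

2. Wash the plates five times with azide-free PBS/Tween. If you can't continue today, leave them sealed in PBS at 4 °C overnight.

3. Dilute fresh conjugate from stock into newly made, azide-free PBS with 1% BSA, and incubate for an hour at your usual concentration. Throw out your cloudy bottle, which is probably contaminated.

4. Wash and add fresh TMB, judging development by the immune serum. It may take longer than usual, since inactivated conjugate can still occupy binding sites.

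If the controls read normally, you can take clear positives on to confirmation, but repeat weak or negative samples on a fresh plate before discarding anything. Judge the rescue mainly by the anti-mouse plate, since that is your established assay. Protein G binds mouse IgM poorly, if at all, and can give weaker signals with mouse IgG1, so it may need its own titration. It also binds intact goat or rabbit IgG, so that plate needs an F(ab')2 coat to be readable. Isotype any hits seen only with anti-mouse HRP and retest them without lysate, since even a mouse-adsorbed anti-human IgM coat can capture mouse IgM directly.

If the buffer proves azide-free and both tube tests turn blue, look for a missed or wrong addition at the coating or lysate step. Run a fresh strip with immune serum, alongside wells coated directly with mouse IgG. Signal only in the IgG wells puts the fault upstream of detection. If neither tube turns blue, try another conjugate aliquot and freshly poured TMB.

Keep your remaining samples refrigerated until you have a readable plate, in case you need the full repeat.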